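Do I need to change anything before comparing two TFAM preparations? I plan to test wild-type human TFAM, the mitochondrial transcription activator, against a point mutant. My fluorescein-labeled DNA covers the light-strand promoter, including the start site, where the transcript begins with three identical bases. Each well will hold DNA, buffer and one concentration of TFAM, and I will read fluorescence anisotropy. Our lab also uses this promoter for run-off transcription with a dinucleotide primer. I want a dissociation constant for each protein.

Best answer: Your ordinary binding protocol is the right one.

That start site matters when the purified human mitochondrial machinery begins an RNA from a short primer. Supplied with only the repeated nucleotide, a dinucleotide slips there and picks up extra copies, while the trimer matching the first three transcript positions primes efficiently and specifically. That is a reason to use the trimer in your lab's run-off reactions.

Your wells, though, contain no polymerase, primer or nucleotides. No RNA is being started. The signal comes from labeled DNA tumbling more slowly once protein binds it, so primer behavior cannot enter the measurement.

Keep the DNA concentration low and constant, titrate TFAM to a plateau, and let the wells equilibrate before reading. Subtract the anisotropy of free DNA and fit the change against protein concentration with your usual binding model, allowing for protein depletion if the DNA concentration approaches the dissociation constant. Use the same buffer for both proteins, and run the titrations on the DNA you already have.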